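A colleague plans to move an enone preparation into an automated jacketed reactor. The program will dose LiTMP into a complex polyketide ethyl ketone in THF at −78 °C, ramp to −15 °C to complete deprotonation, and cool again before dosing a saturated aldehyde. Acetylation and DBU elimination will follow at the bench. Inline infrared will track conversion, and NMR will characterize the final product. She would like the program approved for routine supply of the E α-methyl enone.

End the ramp at −50 °C, and control it from a probe in the reaction mixture. For complex ethyl ketones with LiTMP and saturated aldehydes, that schedule gives excellent E selectivity, while enolization above −30 °C gives roughly 3:1 E/Z after elimination. Her program could show complete conversion by infrared and still deliver a mixture. Its second cooling stage has not been shown to undo the warming, and neither has a larger DBU charge.

The revised method should read as follows.

1. Dose 2 equivalents of LiTMP dropwise at −78 °C and hold for 30 minutes. Raise the contents to −50 °C for 20 minutes.
2. Bring them back to −78 °C, dose 1.5 equivalents of aldehyde dropwise, and hold for 2 hours. Quench with aqueous bicarbonate and collect the diastereomers together by chromatography.
3. React these in THF with 4 equivalents of acetic anhydride and 5 equivalents of DMAP at 0 °C for 30 minutes. Add pH 7 buffer and purify.
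4. Eliminate overnight in THF at room temperature using 35 equivalents of DBU. Add pH 7 buffer and purify.

Small-scale yields are around 60% overall. Any remote alcohol on the ketone should be silyl protected, since acetates and carbonates there lead to degradation during the aldol.

The temperature effect is unexplained and rests on few examples. Selectivity between −50 and −30 °C is not established, so an intermediate setpoint cannot be presumed safe. She should qualify her substrate with two small runs, one revised and one with the original ramp, keeping everything else equal and measuring E/Z by crude NMR after elimination.

Clean E in both would show that this range matters little. Matching mixtures would call for examining the substrate and elimination, with −50 °C itself still possibly too warm. If the original ramp gives more Z, approve only the cold program.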